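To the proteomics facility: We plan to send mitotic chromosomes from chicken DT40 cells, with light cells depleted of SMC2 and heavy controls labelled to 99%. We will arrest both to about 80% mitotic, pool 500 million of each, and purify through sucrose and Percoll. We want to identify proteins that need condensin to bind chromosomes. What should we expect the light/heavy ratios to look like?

Incomplete labelling is what clients usually ask about, but at 99% it will hardly affect you. I would look instead at the handling between counting your cells and measuring them. An instrument sees only what withstands preparation, so a structure that travels badly appears scarce. For example, zinc gathers the protein vimentin into large bundles, yet electron microscope grids show very little, probably because the bundles stick poorly or wash away.

Your vulnerable structures are the light chromosomes. Without condensin they are probably more easily broken during lysis and centrifugation, and sharing a tube won't protect them. From what is known of these cells, expect histone ratios near 0.5, with other chromosomal proteins dragged down too and falsely appearing to need condensin. Rescaling to histone H4 may leave the data uninterpretable, possibly because contaminants don't follow chromosome yield and would then look enriched.

Please keep the cultures apart throughout isolation. Grow extra depleted cells, and pool about three preparations of each condition. Before adding SDS sample buffer, read both pools with PicoGreen and combine equal masses of DNA, as much as the smaller pool allows. You should then see core histones near one and most condensin subunits well below it. We will verify that histone balance before using H4 to remove the remaining mixing error.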